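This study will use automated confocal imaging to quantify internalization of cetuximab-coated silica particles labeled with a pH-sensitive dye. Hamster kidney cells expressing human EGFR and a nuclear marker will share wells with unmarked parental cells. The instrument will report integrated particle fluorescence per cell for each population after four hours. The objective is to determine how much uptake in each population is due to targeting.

Each population will serve as its own reference under receptor blockade. Unmarked neighbors will not be presumed EGFR-negative, because cetuximab may bind hamster EGFR despite missing the mouse protein. Using them as background could misclassify targeted uptake as nonspecific.

Wells will receive vehicle, particles, or particles with free cetuximab. The blocker will be present from one hour before dosing through imaging, at a concentration on the inhibition plateau, located by titrating around 80 µg/mL.

For each population and independent run, mean vehicle fluorescence will be subtracted to obtain unblocked (U) and blocked (B) values. We will report B as background, U − B as receptor-dependent uptake, and (U − B)/U as the dependent fraction.

Reproducible inhibition in parental cells will be interpreted as probable hamster EGFR involvement, provided an isotype antibody does not inhibit and the cells stain for EGFR. Blocked values should approach those of irrelevant-antibody particles. Evidence for this route is narrow and may not extend to silica, so definitive attribution will require knockout. Parental cells will be accepted as background only if blocking leaves them unchanged and both populations show similar nonspecific uptake.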